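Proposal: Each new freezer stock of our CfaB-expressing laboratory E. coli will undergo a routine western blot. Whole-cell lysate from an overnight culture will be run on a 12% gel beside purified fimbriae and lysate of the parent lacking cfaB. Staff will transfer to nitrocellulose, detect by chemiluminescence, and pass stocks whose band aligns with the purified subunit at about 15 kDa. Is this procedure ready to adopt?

Review: The pass rule assumes that a standard in buffer can stand in for the same substance in an unfractionated sample. Yet mobility reflects the whole contents of a well, and a rule that ignores this can fail good material every time, however carefully it is followed.

In your procedure the unmatched ingredient is the lysate. On 12% gels it can hold CfaB back, so that the native subunit sits higher than the very same protein from purified fimbriae. Staff could end up discarding sound stocks.

Please add one lane before the first run: purified fimbriae mixed into parent lysate, ahead of the sample buffer. Grow the parent as you grow the stocks, load equal cell equivalents, and aim for similar CfaB signals. Order the lanes as pure standard, spiked parent, test stock and unspiked parent. There is no established figure for the offset, so derive a tolerance from repeats on your own apparatus. Then reword the rule: "Pass if the test band aligns with the spiked standard and is absent from the unspiked parent. Both bands may lie somewhat above the pure standard while remaining near 15 kDa."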